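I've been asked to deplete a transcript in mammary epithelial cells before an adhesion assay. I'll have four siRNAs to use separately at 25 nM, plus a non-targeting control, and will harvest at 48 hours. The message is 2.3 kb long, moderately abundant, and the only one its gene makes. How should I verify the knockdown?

I'll be removing one gene product and treating that as the whole change to the gene's output. Where a gene has several products, that is unsafe, since the others can respond, possibly by compensation. An siRNA matching one isoform often pushes its siblings up or down, usually by less than the target, and a single assay would conceal it. I would then have to measure every isoform under every siRNA.

But all that requires a sibling, and this gene has none. There is no ratio to skew, and the target's level is the gene's level.

So one validated qPCR assay will do. I'll normalise to stable reference genes, calculate 2^(−ΔΔCt) against the non-targeting control, and report each siRNA's knockdown across three independent transfections.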